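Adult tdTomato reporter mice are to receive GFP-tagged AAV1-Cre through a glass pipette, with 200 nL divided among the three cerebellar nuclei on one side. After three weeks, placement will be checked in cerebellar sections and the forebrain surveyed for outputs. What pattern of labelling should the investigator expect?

The design treats a mobile reagent as though it stayed put. Labels that wander make uninvolved neighbours look involved, as when a disulfide-linked probe transfers from its target protein to an adjacent subunit.

Here the wanderer is virus, and very little Cre marks a neuron permanently. Expect genuine targets, such as contralateral motor thalamus, but quite possibly also ipsilateral amygdala fibres and reuniens cells that exaggerate cerebellar output.

These extras cannot yet be called cerebellar. Even from an apparently contained spot, AAV1-Cre can infect the parabrachial nucleus, which supplies both regions, probably by following the superior cerebellar peduncle. Inject less and aim dorsally. Examine the entire ipsilateral parabrachial nucleus for GFP rivalling the core, reject animals with substantial infection or robust labelling of its pathways, and test unexpected targets retrogradely.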